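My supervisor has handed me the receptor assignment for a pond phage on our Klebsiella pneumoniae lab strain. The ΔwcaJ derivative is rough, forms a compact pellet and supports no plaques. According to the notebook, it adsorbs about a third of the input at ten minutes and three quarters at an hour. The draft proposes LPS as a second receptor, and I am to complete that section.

Binding keeps rising in our only mutant, and nobody has examined its polysaccharide. Rough ΔwcaJ cells can still carry high-molecular-weight polymer, which could explain this curve.

I will run extracts from about 10⁹ CFU each of wild type, ΔwcaJ and another capsule mutant on 12% SDS-PAGE with alcian blue, silver-stain LPS separately, and compare the mutants' adsorption at 10 and 60 minutes. If a mutant with LPS but without the large band hardly binds, our draft is probably wrong. Results conflict across labs, so I will verify retention before claiming it.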